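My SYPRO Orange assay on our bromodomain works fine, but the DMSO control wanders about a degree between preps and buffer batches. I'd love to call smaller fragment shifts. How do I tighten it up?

Measure every shift against DMSO controls on the same plate, made from the same protein and dye master mix. Drift between preps then largely cancels, and your limit becomes the scatter within a plate, often just 0.1 to 0.2 °C.

To reduce what remains, work in this order:

1. Use one pooled protein prep and one buffer batch for the campaign. Freeze single-use aliquots and spin them after thawing. HEPES is preferable to Tris because its pH changes less with temperature.
2. Match DMSO exactly, ideally at 1% or less. It binds the acetyl-lysine pocket, so it can both shift Tm and compete with fragments. Ethylene glycol is an alternative if your compounds dissolve in it.
3. Fix the protein and dye concentrations, diluting the dye freshly and counting its DMSO in the total.
4. Spread 16 or more controls across each plate, run fragments in triplicate, and keep the ramp and fitting method constant.

If the control still moves with each new prep or buffer, melt it with and without 1 mM EDTA, since stray metal can bind surface histidines and shift Tm.

Start with a plate of DMSO controls to measure the standard deviation and reveal edge effects. Call hits above three standard deviations, provided they repeat and show a dose response. A known weak ligand on each plate will confirm your sensitivity.

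If the scatter stays above about 0.3 °C, use ligand-observed NMR or SPR for the borderline fragments, since real binders can barely move Tm.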